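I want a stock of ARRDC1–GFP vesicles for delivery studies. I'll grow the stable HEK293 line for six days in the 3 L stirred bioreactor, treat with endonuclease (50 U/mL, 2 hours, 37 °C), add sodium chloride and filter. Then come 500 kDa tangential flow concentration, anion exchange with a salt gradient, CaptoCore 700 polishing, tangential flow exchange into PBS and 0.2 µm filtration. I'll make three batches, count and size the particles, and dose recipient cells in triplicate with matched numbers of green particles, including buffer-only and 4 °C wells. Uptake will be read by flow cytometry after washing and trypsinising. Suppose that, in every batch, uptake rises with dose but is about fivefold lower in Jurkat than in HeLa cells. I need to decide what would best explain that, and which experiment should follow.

Processing damage is worth considering, since shear and salt elution could alter vesicle surfaces. However, both lines receive the same stock at matched green particle counts, so a general loss of activity would lower both signals. To create a fivefold gap, purification would have to remove, in every batch, a feature needed mainly by Jurkat cells. Nothing here suggests that.

Supply is also unlikely to explain it. A 100 nm vesicle diffuses roughly half a millimetre in several hours and barely sediments, while Jurkat cells settle to the same floor that HeLa cells occupy. At an illustrative 10,000 particles per cell, internalising hundreds leaves most of the dose available. The rise with dose also argues against complete saturation.

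Cell size matters more. HeLa cells are roughly 15 to 20 µm across and Jurkat cells 10 to 12 µm, giving about two to three times the surface area, with more after spreading. Only about another twofold difference in capture or internalisation per unit area is needed. That is readily supplied by HeLa's more abundant heparan sulfate and more active endocytosis. Trypsin and the 4 °C wells make surface-bound signal an unlikely explanation.

The best reading is a real difference between recipient cells, with the larger HeLa cells binding and internalising more vesicles. The next experiment should separate those two steps. Bind vesicles to both lines at 4 °C, wash, and measure binding without trypsin, detaching HeLa with EDTA. Warm parallel samples and follow trypsin-resistant fluorescence over 15 to 120 minutes, with and without heparinase pretreatment, using fluorescent dextran to gauge general endocytosis. Lower Jurkat binding with a similar internalised fraction would point to attachment, especially if heparinase narrows the gap. Similar binding with slower entry would point to endocytosis.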